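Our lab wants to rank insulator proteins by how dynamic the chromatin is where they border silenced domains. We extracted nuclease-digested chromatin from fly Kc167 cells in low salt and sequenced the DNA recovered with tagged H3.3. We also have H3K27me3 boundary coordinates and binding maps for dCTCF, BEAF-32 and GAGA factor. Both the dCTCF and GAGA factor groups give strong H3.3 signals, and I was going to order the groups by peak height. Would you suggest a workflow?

An H3.3 peak arises from two things: which variant gets deposited, and how long it stays. Slowly replaced nucleosomes that favor H3.3 could thus give a strong signal, though that mechanism is untested. In practice, H3.3 and turnover rise together at GAGA factor sites, whereas at dCTCF boundaries the peak coincides with locally reduced turnover. Ranking by height could put opposite behaviors side by side.

Build the comparison on metabolic labeling of new histones (CATCH-IT) in your Kc167 cells. Point every boundary the same way, group them by proteins bound within 1 kb, and retain each protein's non-boundary sites for reference. Overlay labeling, H3.3 and nucleosome density for each group. At the H3.3 peak, typically 200–600 bp into euchromatin, ask whether labeling is above or below its flanks, and whether nucleosome depletion explains any deficit. GAGA factor sites are your positive control.

The reversal is known from averages in a single cell line, so this also checks it in yours. Without labeling, title the ranking "H3.3 enrichment" and note that dCTCF boundaries probably exchange more slowly than their surroundings.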